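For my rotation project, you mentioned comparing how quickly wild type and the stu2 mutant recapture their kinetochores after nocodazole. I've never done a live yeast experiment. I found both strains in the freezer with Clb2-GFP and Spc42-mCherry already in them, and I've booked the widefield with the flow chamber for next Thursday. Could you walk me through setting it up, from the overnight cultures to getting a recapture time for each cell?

Those strains cannot give a recapture time, because neither marker labels kinetochores. They report pole separation and APC/C activation. After nocodazole washout, many cells slip past the checkpoint and start destroying Clb2 before attachment is complete, so Clb2 timing could hide a slow mutant. We need Mtw1-GFP in place of Clb2-GFP, so start building those strains and use Thursday as a pilot.

1. Check the stu2 allele, since it may need a temperature shift or auxin. Treat both strains identically.
2. On Wednesday, start overnights at 25°C in YPD with extra adenine to reduce autofluorescence.
3. On Thursday, dilute to OD600 0.1, grow to 0.3, and add 15 µg/ml nocodazole (1% DMSO final). Allow two to two and a half hours for 90% large buds.
4. Coat the chamber with 1 mg/ml concanavalin A, rinse, and settle the cells for ten minutes, still in drug.
5. Take starting images, then flow in warm, drug-free synthetic complete medium continuously. That switch is time zero.
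6. Collect eleven planes 0.5 µm apart every minute for 90 minutes, using low light. Check that an unfilmed field divides equally well.
7. With Mtw1-GFP, score when the last stray dot joins the spindle cluster and stays for three frames. For the pilot, score spindle elongation and the onset of Clb2 loss, labelling the latter "APC/C activation".

Aim for 50 cells per strain on each of three days. Record cells that never finish too, and separately those entering anaphase with a stray dot, since dropping them would make a slow mutant look faster.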